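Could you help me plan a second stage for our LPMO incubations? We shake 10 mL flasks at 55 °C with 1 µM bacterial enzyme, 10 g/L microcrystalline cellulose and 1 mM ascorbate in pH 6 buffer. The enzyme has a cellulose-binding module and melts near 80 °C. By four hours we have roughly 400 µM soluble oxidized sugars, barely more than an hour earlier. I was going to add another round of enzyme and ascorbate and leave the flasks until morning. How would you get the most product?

Hold back the ascorbate until you have tried enzyme by itself. Despite its high melting point, your LPMO may have suffered oxidative inactivation while reductant and cellulose were still available. In that case, another 1 mM ascorbate can reduce what the new enzyme delivers, probably through excess hydrogen peroxide.

1. Verify that production has stopped by sampling a new flask at three and four hours.

2. Divide product by starting ascorbate. Yours is 400/1,000, or 0.4. A cleavage uses about one ascorbate, so a value near one would suggest exhaustion. Yours leaves room for a reserve, although side reactions take a share.

3. Remember that the filtrate misses oxidized sites on the solid. Enzymes with a binding module can release most of their products at your loading, but if yours retains more, the ratio understates consumption.

4. Divide the well-mixed, stalled suspension into five portions. Leave one as the control. Give the others 1 µM fresh copper-loaded enzyme, 1 mM ascorbate, both of those, or 10 g/L cellulose plus 1 mM ascorbate. Use enzyme stock cleared of excess copper, since free copper could change what limits the reaction.

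5. Shake for about 20 hours as before. Filter, treat the filtrates with an endoglucanase, and measure oxidized dimers and trimers by chromatography.

6. Multiply each concentration by its volume after addition divided by its volume before addition, then subtract the control.

If enzyme alone gives a gain and neither enzyme-free addition does, inactivation caused the stall. The comparison that decides your recipe is enzyme alone against enzyme plus ascorbate. Unless the pair wins, feed only enzyme.

The evidence for this behavior covers few enzymes, and the peroxide explanation is inferred, so let your own portions decide. Repeat the check before any third dose, because the ascorbate will eventually run out.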